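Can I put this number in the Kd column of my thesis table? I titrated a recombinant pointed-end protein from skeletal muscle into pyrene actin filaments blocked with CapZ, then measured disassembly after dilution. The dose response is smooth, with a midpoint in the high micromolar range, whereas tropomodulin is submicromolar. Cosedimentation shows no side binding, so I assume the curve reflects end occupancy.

Curves like yours arise when dilution takes free actin below the pointed-end critical concentration, about 0.6 µM, and terminal subunits leave. Your protein registers only insofar as it holds them back. It could obstruct incoming monomers at concentrations two orders of magnitude lower, and excluding side binding does not rule that out. Label your number a half-maximal inhibitory concentration.

For the other column, run an elongation titration on both proteins:

1. Prepare doses from low nanomolar through micromolar, extending the range until the midpoint is bracketed. The low doses matter most.
2. Preincubate each with 0.8 µM F-actin plus 8 nM CapZ.
3. Start growth with 2 µM G-actin (8% pyrene) in polymerization buffer.
4. Fit initial rate/control rate = 1 − A·c/(K + c), where c is concentration and A is the largest fractional inhibition.

Enter K as an apparent Kd, since true affinity requires direct binding measurements. Your protein may equal tropomodulin here, but don't estimate that by rescaling. The discrepancy has only been established for one protein family in vitro.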